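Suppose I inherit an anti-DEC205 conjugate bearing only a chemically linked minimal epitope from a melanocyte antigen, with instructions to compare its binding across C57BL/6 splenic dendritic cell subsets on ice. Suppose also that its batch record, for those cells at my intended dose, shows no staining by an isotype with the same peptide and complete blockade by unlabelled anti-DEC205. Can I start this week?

I would hesitate with coupled OVA257–264, which binds mouse dendritic cells itself and calls for a longer peptide or genetic fusion. Attached CpG would raise a separate binding problem. But the peptide effect is not an established rule for minimal epitopes, and this batch record answers the question under my own conditions. A blank cargo-matched isotype and a full receptor block show that the antibody accounts for the binding. Rebuilding would gain me nothing, so I will keep the conjugate and stain this week.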